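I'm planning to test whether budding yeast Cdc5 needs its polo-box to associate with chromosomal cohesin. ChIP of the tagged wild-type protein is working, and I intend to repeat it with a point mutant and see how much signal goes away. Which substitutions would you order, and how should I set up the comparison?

Order W517F/V518A/L530A, or alternatively W517F/H641A/K643M. Both change the peptide-binding cleft and remove nearly all recruitment. The familiar pincer pair, H641A/K643M, removes only about a third to a half of the signal by itself. That would mislead you, since Cdc5 depends almost completely on its polo-box and Scc1's phosphorylatable serines to get there.

Maintain growth with a repressible wild-type gene, silence it for about 30 minutes in G1, and keep it off through release into G2/M arrest. Then compare background-subtracted signals at arm cohesin sites, making sure protein levels match.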